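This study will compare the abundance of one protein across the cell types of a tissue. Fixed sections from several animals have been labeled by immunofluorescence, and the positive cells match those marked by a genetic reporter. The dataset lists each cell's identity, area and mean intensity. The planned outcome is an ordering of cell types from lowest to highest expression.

Before ordering the types, we will co-stain with a second antibody from another host, ideally recognizing a different epitope, and rank them with each separately. The reporter match establishes only which cells are positive. Epitope accessibility may vary by type and reverse the order in every animal, so replication offers no protection. We will accept differences only where both antibodies agree in direction and their disagreement is small beside the effect. Anything else will be described as antibody-dependent labeling until an independent measurement, such as mass spectrometry of sorted cells, resolves it.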